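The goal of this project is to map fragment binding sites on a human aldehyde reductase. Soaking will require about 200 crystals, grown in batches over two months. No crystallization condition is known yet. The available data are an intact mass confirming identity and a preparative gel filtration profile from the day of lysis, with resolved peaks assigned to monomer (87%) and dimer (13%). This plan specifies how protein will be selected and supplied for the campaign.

**Supply.** The initial percentages will not be treated as yields, since a minor dimer can become dominant within days. Half the next batch will be fractionated and screened at once. Half will stand at 4 °C at several mg/mL.

**Measurement.** Identical daily injections, for at least three days, will give the dimer fraction, D/(M + D), from peak areas. The stored half will be fractionated when this plateaus, or sooner if aggregates increase or recovery declines. Gels with and without reductant will check integrity and disulfide linkage.

**Selection.** Both species, excluding overlap fractions, will go directly into identical screens at matched mass concentration and temperature. Each pool will be reinjected after one and three days.

**Production.** If the pools interconvert, every batch will use newly separated protein or aliquots frozen at elution and verified by column after thawing. A combined or refrigerated stock could stall the soaking campaign, because crystallization may depend on one species being fresh. Support for this is limited, so species and pool age will be logged for every plate. A failed batch will be repeated with fresh protein before conditions are altered.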